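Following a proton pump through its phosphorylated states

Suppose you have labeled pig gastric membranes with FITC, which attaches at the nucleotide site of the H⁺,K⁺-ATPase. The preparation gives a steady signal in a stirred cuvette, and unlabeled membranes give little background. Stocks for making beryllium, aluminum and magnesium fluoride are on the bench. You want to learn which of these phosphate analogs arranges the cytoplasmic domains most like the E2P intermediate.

Ranking all three by fluorescence would mislead you. Aluminum fluoride (1 mM AlCl₃, 4 mM NaF) quenches this label strongly and apparently nonspecifically, swamping conformational signals of under a tenth of baseline. Unlabeled membranes lack the dye and fluoride-free controls lack the complex, so both look clean. Examine the aluminum state by structural methods or radiolabeled antagonist binding.

For the others, stir about 7 µg/mL membranes in potassium-free buffer with 1 mM MgCl₂ at pH 7.0 and 37 °C. Excite at 495 nm, read at 515 nm, and use three cuvettes.

1. Make true E2P with 5 mM MgCl₂ and 5 mM phosphate. Expect a rise of roughly 8%.
2. Add 1 mM BeSO₄ and 4 mM NaF. Expect a similar, faster rise.
3. Add 5 mM MgCl₂ and 10 mM NaF. Allow nine minutes for a fall of roughly 8%.

Correct for dilution and drift, calculate 100 × (plateau − baseline)/baseline, and judge each analog against true E2P by sign and size.

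The quenching mechanism is unproven. You can test for interference by adding each complete mixture to free dye and denatured labeled membranes while monitoring pH.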